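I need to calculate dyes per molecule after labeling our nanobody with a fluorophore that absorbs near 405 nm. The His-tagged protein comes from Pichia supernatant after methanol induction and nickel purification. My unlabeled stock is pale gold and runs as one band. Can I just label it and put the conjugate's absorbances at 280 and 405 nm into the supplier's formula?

Scan the unlabeled stock first. That gold is probably bound Pichia pigment, whose absorbance near 400 nm would be counted as dye. Salt, imidazole and Triton X-100 will not remove it. Dialyze against PBS, rebind to Ni-NTA, and pass through 20 column volumes of buffered 1% lauryldimethylamine N-oxide (LDAO), then 30 of detergent-free buffer, before eluting. Few constructs have been treated this way, so check recovery and antigen binding on an aliquot. Once absorbance at 350–500 nm is undetectable, exchange into labeling buffer, label, remove free dye and apply the formula.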